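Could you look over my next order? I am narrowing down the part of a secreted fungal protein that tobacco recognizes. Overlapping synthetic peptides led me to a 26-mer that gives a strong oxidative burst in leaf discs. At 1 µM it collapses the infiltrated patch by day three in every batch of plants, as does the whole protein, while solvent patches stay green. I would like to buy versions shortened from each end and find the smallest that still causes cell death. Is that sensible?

Yes, order the peptides. The time to worry is when a free peptide triggers reactive oxygen species but leaves tissue alive although its parent protein kills. Such a segment may still kill when fused to His-tagged maltose-binding protein, so death should then be mapped with fusions. Your synthetic 26-mer already kills reliably at 1 µM, which makes peptides suitable for this job.

1. Shorten each end separately, two residues at a time, and use single-residue steps where activity falls away. Ask the supplier to confirm purity and mass.
2. Infiltrate every peptide at 1 µM, with the 26-mer, the whole protein and solvent on each leaf.
3. Score collapse from day two to day five in three independent experiments, counting only leaves whose controls behave properly.
4. Order one peptide that combines the two trimmed ends, and confirm that it kills.
5. Run the series through your leaf-disc assay too, because the burst may have slightly different boundaries.

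Report your answer as the shortest free peptide that kills tobacco tissue at 1 µM.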